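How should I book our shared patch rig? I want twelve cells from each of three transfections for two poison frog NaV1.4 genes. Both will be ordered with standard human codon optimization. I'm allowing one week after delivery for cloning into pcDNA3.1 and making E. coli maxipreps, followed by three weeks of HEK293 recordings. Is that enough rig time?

Your calendar treats biological copying as a step of fixed duration. When the thing being copied disadvantages its host, broken versions can win each time, so repeating the step may bring you no closer.

These frog genes rearrange in E. coli even when optimized, probably through that kind of competition. Your estimate is therefore likely to be short at the cloning end, and the booking could pass with nothing sound to transfect.

Put the time into the order instead. These genes become stable when resynthesized to share as little nucleotide sequence with the originals as possible, without changing an amino acid. Choose the most distant synonymous codons, remove new repeats and promoter-like motifs, and ask for synthesis exactly as submitted. Allow for a regrowth test, digests and complete sequencing. Once both preparations pass, run a pilot against mock-transfected cells, since currents may be small, and use its yield of usable recordings to size your booking.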